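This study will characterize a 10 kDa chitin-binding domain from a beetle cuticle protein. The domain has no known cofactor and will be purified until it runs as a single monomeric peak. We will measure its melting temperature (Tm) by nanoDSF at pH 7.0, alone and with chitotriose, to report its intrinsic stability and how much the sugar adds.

The primary analysis will pair untreated with Chelex-treated material, because the stock alone cannot distinguish the domain's stability from the preparation's. A fungal muramidase's cell-wall-binding domain melts lower after this treatment, probably through loss of stray metal, which justifies checking ours.

Half of each protein, buffer and sugar stock will be mixed separately with washed, pH-equilibrated resin, initially at 50 mg/mL for one hour. After transferring the resin-free solutions to metal-free plastic, we will recheck pH and protein concentration. Both sets will be melted with and without their corresponding sugar, in triplicate at matched concentration and ramp rate.

The treatment effect is Tm(untreated) − Tm(treated). A drop exceeding replicate scatter will be attributed to metal removal only if 1 mM pH-matched EDTA similarly lowers the untreated Tm and one equivalent of zinc restores the treated Tm. Otherwise, we will first investigate other metals, pH and protein damage.

Once any drop passes these controls, we will report the baseline and sugar shift from treated samples, state the treatment, and label untreated values "as purified".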